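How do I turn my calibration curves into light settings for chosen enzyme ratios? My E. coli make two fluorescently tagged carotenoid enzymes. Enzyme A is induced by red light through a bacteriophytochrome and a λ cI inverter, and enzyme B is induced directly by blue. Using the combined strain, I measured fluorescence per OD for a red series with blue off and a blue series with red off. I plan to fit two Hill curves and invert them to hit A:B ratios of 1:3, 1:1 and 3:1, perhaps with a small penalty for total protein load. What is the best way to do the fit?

Hold off on fitting, because your B curve may not apply once red is on. You collected all of it with A switched off, which is when the inverter makes the most cI. That repressor can suppress a circuit it was never designed to regulate. Adding red could release B as well as induce A, so B would overshoot your prediction. A load penalty would push the prediction further the wrong way.

1. Add an expected-cI column to your design table. It is highest at zero red and falls as A is induced. Provisionally expect B to move opposite to that column. Also verify that there is only one cI source, since two such inverters would make each enzyme require both lights.

2. Collect both signals on a full grid, keeping your zero-light rows. Space red closely at the low end, where half activation may take just 1–2 µW/cm². Check whether intense blue induces A. Enter pulsed doses as peak intensity × fraction of time on.

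3. Let P be B's background-corrected fluorescence per OD. For each blue level that gives useful expression, compute R = P(A on) / P(A off). R > 1 suggests cI-associated suppression, and R < 1 suggests that making A is the larger cost. R ≈ 1 could be cancellation, so inspect intermediate red levels too.

4. Run the grid with an inverter-free version of the red sensor. Loss of B's red dependence implicates the inverter. Do not use this strain to estimate your load penalty, because its response is reversed and its maximum can be around sevenfold lower. Keeping the inverter and deleting A should separate suppression from load, though that check is still only a proposal.

5. Fit or interpolate A(red, blue) and B(red, blue) from the production strain's grid. Convert the tag signals to comparable protein amounts, choose the light pairs that give your ratios, and confirm them in fresh cultures.

There is no standard correction factor to borrow. The evidence is sparse, some pairings show no suppression, and expensive enzymes may make burden dominant. If you want two simple curves, move to an inverter-free red circuit and confirm its independence first.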